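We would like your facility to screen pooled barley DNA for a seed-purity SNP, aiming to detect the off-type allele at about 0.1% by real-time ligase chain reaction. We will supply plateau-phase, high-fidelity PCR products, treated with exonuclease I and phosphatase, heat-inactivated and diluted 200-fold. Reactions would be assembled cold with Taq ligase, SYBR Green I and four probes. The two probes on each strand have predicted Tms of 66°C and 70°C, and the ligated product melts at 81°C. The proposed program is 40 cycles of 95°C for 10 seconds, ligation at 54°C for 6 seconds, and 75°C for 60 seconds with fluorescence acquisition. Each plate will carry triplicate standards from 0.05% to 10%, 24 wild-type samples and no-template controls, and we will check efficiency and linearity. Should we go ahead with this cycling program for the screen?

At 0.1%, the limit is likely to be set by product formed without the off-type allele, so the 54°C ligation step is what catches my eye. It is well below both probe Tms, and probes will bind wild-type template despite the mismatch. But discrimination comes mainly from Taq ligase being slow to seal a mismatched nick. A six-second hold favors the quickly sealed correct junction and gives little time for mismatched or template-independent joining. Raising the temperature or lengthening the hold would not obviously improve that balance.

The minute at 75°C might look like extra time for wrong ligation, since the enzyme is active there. Whether it is depends on how completely the probes let go. Melting is gradual, and with predicted Tms of 66°C and 70°C, a small fraction will probably be bound at any moment. That might be harmless when genotyping single plants, but here wild-type template outnumbers the target a thousandfold, and the hold lasts ten times as long as the ligation step. Anything wrongly joined is then amplified like the real allele. The long read therefore risks giving back the discrimination gained by keeping ligation to six seconds, with wild-type wells rising early enough to overlap your lowest standards.

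I would not run the program as written. Keep the read at 75°C, where the product should remain paired, but hold it only as long as the cycler needs for a dependable measurement. Since higher background need not spoil efficiency or linearity, use the first plate to calculate the detection limit from the standards and the mean and spread of the wild-type wells. Go ahead with the screen once that limit reaches about 0.1%.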